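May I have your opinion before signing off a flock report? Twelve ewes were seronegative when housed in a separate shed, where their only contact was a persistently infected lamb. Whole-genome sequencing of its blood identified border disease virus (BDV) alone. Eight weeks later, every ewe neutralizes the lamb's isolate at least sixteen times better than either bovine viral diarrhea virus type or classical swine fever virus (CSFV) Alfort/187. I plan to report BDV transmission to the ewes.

Report BDV transmission as you propose, using the panel you have already run. The ewes seroconverted while confined with a shedder whose virus has been sequenced, and their antibodies clearly favor that very isolate.

An apparent BDV result deserves doubt when the infecting virus is unknown and Alfort/187 is the sole CSFV representative. A CSFV-related ovine pestivirus can then be overlooked, because the antibodies it induces may neutralize genotype 2 CSFV well while ranking genotype 1 below BDV. Your sequence and housing history settle the source independently, so there is no reason to order genotype 2 titrations.

Before signing, make the normal checks that the controls passed, the virus doses were in range and the titers reached endpoint. List each ewe's BDV titer divided by her next highest titer. Your ratios of sixteen or more comfortably meet the conventional threshold of four, and all animals agree. Attach the negative entry results and the sequence identification. Advise the owner to remove the lamb from breeding stock and, if any ewes were pregnant during contact, to test their offspring for persistent infection.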